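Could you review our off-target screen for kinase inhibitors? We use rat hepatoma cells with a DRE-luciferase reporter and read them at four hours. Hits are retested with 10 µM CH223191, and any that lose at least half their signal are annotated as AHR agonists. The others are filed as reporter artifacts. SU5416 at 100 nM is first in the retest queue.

The detail that matters is SU5416, a true AHR agonist that largely escapes CH223191 in short hepatoma assays. Expect nearly its full signal despite the hundredfold excess, so your rule would probably misfile it. The antagonist is ligand-selective and needs calibrating for every hit. Run each hit's dose-response curve with and without it, using 1 nM TCDD as the blockade control. Classify resistant hits by comparing AHR-deficient with wild-type cells. Results differ between laboratories, so verify SU5416's behavior in your rat line before annotating it.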